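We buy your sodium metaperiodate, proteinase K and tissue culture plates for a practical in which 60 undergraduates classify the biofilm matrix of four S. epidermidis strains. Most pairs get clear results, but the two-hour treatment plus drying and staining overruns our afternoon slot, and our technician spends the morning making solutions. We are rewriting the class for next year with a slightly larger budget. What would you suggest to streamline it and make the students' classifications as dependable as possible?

Put the extra budget into replacing metaperiodate with dispersin B. It specifically cleaves the matrix polysaccharide PNAG and works quickly, whereas periodate attacks other components and can leave PNAG-dependent biofilms intact, making a mixed matrix look protein-based. Pilot dispersin B at 40 µg/ml alongside proteinase K at 100 µg/ml for 30 minutes at 37 °C, extending to an hour if needed. Periodate does not fail in every lab, so include your current treatment once to check your four classifications. Thirty pairs using triplicate 100 µl wells need about 1.5 mg of dispersin B, plus spare.

Replace air drying with ten minutes at 60 °C, stain for five minutes with ready-made 0.1% crystal violet, and have your technician freeze single-use enzyme aliquots weeks ahead.

Choose four strains that give clear results under these timings, including known polysaccharide and protein types, and keep buffer controls on every plate. Score removal by both enzymes as mixed. Pool the class data, and hold back a stained plate for anyone who washes their biofilm away.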